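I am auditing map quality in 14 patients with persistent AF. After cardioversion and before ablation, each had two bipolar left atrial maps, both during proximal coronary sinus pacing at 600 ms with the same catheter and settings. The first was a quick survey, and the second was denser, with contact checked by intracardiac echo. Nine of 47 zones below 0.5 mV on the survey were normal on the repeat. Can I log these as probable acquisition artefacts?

Yes, log the nine as probable artefacts after the usual review of their electrograms. A vanishing zone needs more caution when it was found during AF and then sought at a slow rate, because some tissue loses voltage only when activated rapidly. Both of your maps were paced at 600 ms from one site, so a change of rate cannot explain the difference. This audit needs no further pacing run.

Register each pair of maps, match points within 3 mm along the surface, and apply the same 0.5 mV cutoff. For each discordant zone, inspect the survey for points lying inside the shell, ectopic beats, a misplaced annotation window or colour interpolated across sparse data. Confirm that the repeat actually sampled that location with good contact. If it did not, leave the zone unresolved.

Provided those checks hold, report that 38 of 47 zones, or 81%, were reproduced at 600 ms. List the likely technical cause for each of the others so that operators know what to improve.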